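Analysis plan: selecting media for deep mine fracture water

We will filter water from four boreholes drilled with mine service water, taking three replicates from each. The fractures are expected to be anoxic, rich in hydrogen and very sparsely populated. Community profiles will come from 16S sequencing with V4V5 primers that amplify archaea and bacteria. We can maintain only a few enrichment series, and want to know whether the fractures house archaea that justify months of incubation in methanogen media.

Media will be chosen after archaeal variants have been checked against this project's own controls. Extraction blanks in deep subsurface surveys yield archaeal sequences, including the methanogens this chemistry would lead us to expect. My own suspicion is that they enter in the laboratory and were missed by contaminant lists drawn up for bacteria. In any case, a list lets through everything it omits, so it cannot establish that an organism inhabits a fracture.

1. At each borehole, we will take a field blank and a sample of service water, along with drilling water where available. We hope these will help separate archaea introduced underground from those in the fractures.

2. We will prepare three extraction blanks and three no-template blanks with the same reagent lots and V4V5 primers as the samples. These have first claim on the sequencing budget. Bacteria-only assays would miss the organisms at issue, and controls from other projects contain different organisms.

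3. Every control will be sequenced, including any that shows nothing on a gel.

4. We will resolve exact sequence variants and set their sample counts beside their control counts in the unfiltered table. Ranking targets after filtering would exaggerate their share, since removing a fifth of the reads lifts every other proportion by a quarter.

5. Variants that recur across samples and appear in neither laboratory nor field controls will be designated probable residents. Variants with comparable representation in blanks will be recorded as unresolved in origin, as will those from batches without usable controls. Abundant hydrogen will not change either designation.

Methanogen media will be allocated to boreholes with probable resident methanogens. Where a borehole's only methanogens are unresolved, we will resample before committing an enrichment series to them.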